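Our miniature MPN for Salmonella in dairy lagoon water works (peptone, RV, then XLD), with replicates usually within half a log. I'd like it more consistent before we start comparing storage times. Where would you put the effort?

I'd put the effort into mixing and subsampling, then into more wells per dilution. Half a log is already about what a three-tube MPN can deliver, since its 95% limits span roughly 0.6 log either way, so better technique alone will only take you so far.

Salmonella travels with the solids in lagoon water. Homogenise 100 mL or more for one to two minutes, keep it stirring while you draw aliquots, and use wide-bore tips, changing them at each dilution.

The biggest predictable gain comes from going from three wells to eight or twelve. With tenfold dilutions, that cuts the standard error from about 0.32 log to 0.19 or 0.16. Threefold or fivefold steps help further if you know the likely range. Keep incubation times and transfer volumes fixed, and seal the blocks against evaporation.

Before starting, run six MPNs from one homogenate and six from separately drawn subsamples. If the second set scatters clearly more, work on the mixing. Otherwise, add wells.

For the storage comparison, use at least three independent containers per time point and analyse log MPN. Include some larger volumes, such as 1 and 10 mL, at later times so that falling counts stay measurable.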